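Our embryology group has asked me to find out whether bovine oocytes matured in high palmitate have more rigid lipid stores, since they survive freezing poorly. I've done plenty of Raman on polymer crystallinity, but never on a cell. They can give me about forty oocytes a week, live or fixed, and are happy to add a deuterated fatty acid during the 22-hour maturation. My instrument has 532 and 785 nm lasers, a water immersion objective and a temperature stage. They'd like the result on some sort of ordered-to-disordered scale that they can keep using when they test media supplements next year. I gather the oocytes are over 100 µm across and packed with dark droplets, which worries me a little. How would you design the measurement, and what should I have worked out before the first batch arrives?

I would measure droplet chain order against temperature at 785 nm, since the difference may only appear on cooling. The darkness is mostly scattering, so sample droplets just beneath the oocyte surface. Strip the cumulus and use live oocytes on quartz in HEPES-buffered medium without phenol red. Start around 20 to 30 mW for 5 to 10 seconds, repeating one spot to check for damage.

Begin unlabeled, which reports on the whole store and suits future supplements. Use the 1130/1080 cm⁻¹ trans/gauche ratio, much as for polyethylene, and 1655/1440 for unsaturation. Add palmitate-d31 later if you want to follow palmitate itself.

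Split each batch between high palmitate (typically 150 µM) and matched BSA vehicle. Measure five to ten droplets per oocyte at 38.5 °C, then take a subset through 25, 15 and 5 °C at a fixed cooling rate. Average per oocyte, repeat over at least three weeks, and reserve the first batch for practice. Paraformaldehyde fixation is a fallback once checked against live cells, but refrigeration can leave lipid crystallized.

Beforehand, define the unlabeled scale with liquid triolein as 0 and solid tripalmitin as 1, fixing their temperature and thermal history because triglycerides are polymorphic. Arrange microwells to hold the oocytes, and measure temperature beside the sample, since the immersion objective is a substantial heat sink.

If you add palmitate-d31, calibrate its C–D band shape with dried phospholipid mixtures (DOPC/DPPC-d62 ratios of 0 to 8). At room temperature, palmitate-loaded droplets can resemble almost pure DPPC-d62, an ordered state that palmitate-d31/oleic acid standards miss, probably through poor mixing. Oocytes may differ, so overlay droplets and standards at each temperature, and report anything beyond pure DPPC-d62 as out of range.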